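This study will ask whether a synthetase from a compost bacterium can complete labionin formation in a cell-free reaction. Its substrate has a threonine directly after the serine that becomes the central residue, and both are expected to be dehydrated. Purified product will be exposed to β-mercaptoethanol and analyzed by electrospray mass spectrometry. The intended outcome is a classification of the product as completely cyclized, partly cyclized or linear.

Cyclization will be established independently of β-mercaptoethanol addition. In at least one scaffold, dehydrobutyrine (Dhb) at this position in a finished labionin adds the thiol, with most reacting within five hours, while its linear counterpart remains unchanged. Attributing every adduct to dehydroalanine (Dha) could therefore make a competent enzyme look defective. Whether our substrate shares the effect will be checked as follows.

1. A separate aliquot will receive iodoacetamide. A gain of 57.02 Da will be scored as free cysteine.

2. Untreated product will be examined by MS/MS for suppressed fragmentation within the expected rings.

3. Product will be hydrolyzed, derivatized and analyzed by LC-MS. This distinguishes labionin from lanthionine plus Dha, which has the same mass and also leaves no free cysteine.

4. We will prepare a linear analogue with alanine replacing the ring-forming serines and cysteine, and verify that its threonine is dehydrated. We will not substitute the threonine, because alanine or serine there switches the known scaffold from labionin to lanthionine.

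5. Product and analogue, each at 10 µM, will be incubated with 10 mM β-mercaptoethanol in 20 mM Tris-HCl, pH 8.0, at 37 °C. The +78.01 Da species will be measured at one and five hours. Its abundance will not be converted into an uncyclized fraction. Because the analogue has no Dha, addition to the product alone will remain unassigned until steps 1 to 3 are complete.

6. If the dehydrated product gives no adduct, we will use NMR to look for free, unreactive Dhb and hydrolysate LC-MS to look for a crosslink that has consumed it.

Free cysteine will indicate that linear material remains, and lanthionine plus Dha will count as partial cyclization. Product showing labionin and protected rings, with neither of those findings, will be classified as completely cyclized however much β-mercaptoethanol it adds.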